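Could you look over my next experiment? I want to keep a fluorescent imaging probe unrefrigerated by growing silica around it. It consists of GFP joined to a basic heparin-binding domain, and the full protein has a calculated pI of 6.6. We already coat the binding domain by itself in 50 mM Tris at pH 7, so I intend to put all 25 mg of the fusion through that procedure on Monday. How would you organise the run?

The charge of the entire protein is a better guide to silica capture than the charge of one domain. At a pI of 6.6, your fusion may form particles in Tris so small that they run through the filter, however well its basic partner behaves.

Commit just 3 mg on Monday. Prepare three 1 mL samples at 1 mg/mL, using 50 mM glycine at pH 7.4, your usual Tris, and Tris plus 20 mM calcium chloride, with matching blanks. I favour glycine, which can bring down nearly all the protein. Keep Tris and additives out of that tube, and follow its pH, which drifts easily. Calcium is your reserve option. Skip magnesium, whose convincing precipitate can leave most of the probe behind.

Give each tube prehydrolysed tetraethyl orthosilicate at 1:50. After an hour, spin at 14,500 × g and wash with water. Divide the protein mass in the supernatant and wash by the input, then subtract from one.

Trust that number over my preference, since experience with glycine is slight. Scale up the winner, collect on 0.7 μm glass fibre, assay the filtrate, wash, and dry for 24–48 hours.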